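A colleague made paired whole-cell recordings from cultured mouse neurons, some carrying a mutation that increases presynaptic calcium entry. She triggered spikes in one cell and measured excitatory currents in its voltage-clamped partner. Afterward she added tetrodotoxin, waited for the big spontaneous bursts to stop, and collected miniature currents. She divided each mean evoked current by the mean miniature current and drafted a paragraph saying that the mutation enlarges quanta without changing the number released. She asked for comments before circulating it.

Neither conclusion is secure yet. Stopping the bursts does not show that the remaining events are single vesicles. At hyperexcitable terminals they can stay inflated despite tetrodotoxin or calcium-free solution, which would both mimic larger quanta and conceal extra release.

She should record new pairs without the blocker, first at working calcium and then at a concentration where about 80% of confirmed presynaptic spikes evoke nothing. That concentration must be found for each genotype, as mutants may still release several vesicles where controls mostly fail. After collecting about 100 correctly timed responses, she should locate the first histogram peak above the failures and divide the working-calcium current by it. Holding potential and series resistance must stay comparable. A good clamp makes a correction for voltage summation unnecessary.

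Multivesicular minis are inferred indirectly from fly junctions, and dendritic filtering may blur her peaks, so she should confirm a distinct peak that stays put as calcium falls further. A normal peak beside enlarged minis would favor multivesicular release. A persistently larger one would support her claim about quantal size.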